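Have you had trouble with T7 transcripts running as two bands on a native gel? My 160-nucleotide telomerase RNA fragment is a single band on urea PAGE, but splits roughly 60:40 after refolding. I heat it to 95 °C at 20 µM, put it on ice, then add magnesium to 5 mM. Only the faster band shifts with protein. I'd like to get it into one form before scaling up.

The slower band is most likely a dimer, which 20 µM RNA encourages, although a misfolded monomer is also possible. To tell them apart, refold at 0.5, 2 and 20 µM and load equal masses. A dimer should fade with dilution, while a monomeric conformer should keep the same proportion.

1. If it depends on concentration, heat at about 1 µM in low-salt buffer with 0.1 mM EDTA for 2 minutes at 95 °C, then put it on ice for 5 to 10 minutes. Only then add 100 mM KCl and your magnesium, since salt during cooling favors pairing between strands. Warm to 30 to 37 °C for 20 minutes to finish folding.
2. If it doesn't, folding on ice has probably trapped it. Add magnesium at 50 to 55 °C, hold for 5 minutes, and cool slowly, comparing 1, 2 and 5 mM. Keep magnesium out of the 95 °C step because it cleaves hot RNA.
3. If both bands persist, separate them by gel filtration, or add protein and purify the complex. Purifying the transcript without ever denaturing it is another good option.

When scaling up, fold in small aliquots so the cooling rate stays the same, then pool and concentrate gently. Rerun the native gel at the final concentration, because dimers can return.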